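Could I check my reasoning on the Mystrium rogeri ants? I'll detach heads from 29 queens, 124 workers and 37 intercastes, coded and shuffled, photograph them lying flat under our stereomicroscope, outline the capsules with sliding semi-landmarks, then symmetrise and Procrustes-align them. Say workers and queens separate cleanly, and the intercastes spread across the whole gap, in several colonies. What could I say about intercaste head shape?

What I'm measuring here is a silhouette, so it responds to head tilt, lighting at the edges and lens distortion as well as anatomy. Procrustes alignment removes position, scale and in-plane rotation, but neither it nor symmetrising removes foreshortening from a head tipped forward. Could that manufacture intermediates? If intercastes really had ordinary worker or queen heads, I'd expect them to fall within those clusters, with similar scatter. To fill the gap, imaging error would have to approach the caste difference, and with shuffled heads it would blur the queens and workers too. Their clean separation tells me it is too small.

I also wonder about size, because alignment leaves allometry intact. That could help explain the intermediate shapes, but it wouldn't make them less real. Plotting shape against centroid size would show how closely the two go together.

I'd say that intercaste head capsules, in symmetrised outline, form a graded series from worker-like to queen-like, and that this recurs across colonies. I'd show individual scores along the worker-queen axis, along with distances from that axis to reveal any distinctive intercaste features. The conclusion applies to head outline, leaving open whether other body parts change in step.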